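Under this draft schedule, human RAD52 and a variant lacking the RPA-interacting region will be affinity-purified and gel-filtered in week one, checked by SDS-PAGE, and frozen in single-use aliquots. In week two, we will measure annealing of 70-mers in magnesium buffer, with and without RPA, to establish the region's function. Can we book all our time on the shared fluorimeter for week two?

Comments: Repeated thawing would ordinarily be the concern over a week of assays, but single-use aliquots prevent it. The schedule does, however, go straight from showing that there is one polypeptide to assuming that there is one active species. Identical chains can build unlike complexes, and a deletion that changes the balance among them adds a second variable to the experiment.

In this case, the deletion can shift RAD52 from open rings toward closed ones, which can bind ssDNA some tenfold more weakly and lack RPA stimulation. Your gel won't distinguish them, and gel filtration may not either. The region can also affect the RPA response in its own right, so week two could yield a defect that you cannot divide between the two causes. The mixture is not found by every laboratory, so make the booking depend on a check of your own preparations.

1. Add high-resolution cation exchange to week one, using 25 mM HEPES pH 7.0, reductant and 0.2–0.6 M NaCl.
2. If two peaks appear, hold the salt at the first for five column volumes before continuing, and gel-filter each pool alone.
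3. Allow time for electron microscopy class averages of every pool. Open rings should elute first, but deletions alter charge.
4. Book the fluorimeter for after those assignments, and rerun a stored aliquot on the exchanger to check its stability.
5. Compare matching forms, ideally open with open, at equal ring concentrations. Start with about 0.3 nM strands and RPA, and titrate from below one ring per strand. Attribute a role beyond ring opening only to a defect that survives this comparison.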